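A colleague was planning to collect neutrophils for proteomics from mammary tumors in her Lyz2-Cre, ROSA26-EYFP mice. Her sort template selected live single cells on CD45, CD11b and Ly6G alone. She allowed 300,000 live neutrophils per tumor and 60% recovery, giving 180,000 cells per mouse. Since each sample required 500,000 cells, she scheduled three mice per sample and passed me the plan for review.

Her plan is sound. This strain causes trouble when a tumor experiment depends on Cre having marked or altered the cells. Labeling can fall well below healthy blood levels, to roughly 20% of tumor neutrophils and half of tumor monocytes, macrophages and CD11b+ dendritic cells. That can happen even in homozygotes whose lung neutrophils label better and whose alveolar macrophages nearly all glow. Not every lab finds this, so anyone collecting by EYFP should first measure it in their own tumors against a Cre-negative control.

Her template, however, contains no EYFP gate. A neutrophil reaches the tube whether or not it expresses the reporter, so no labeled fraction belongs in the calculation, and the reporter cannot bias which cells she collects.

The ordinary arithmetic applies. Multiplying live target cells by recovery gives 300,000 × 0.6 = 180,000 per mouse. Dividing 500,000 by that gives about 2.8, which rounds up to three. I told her to go ahead as scheduled, with the customary purity check after sorting.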